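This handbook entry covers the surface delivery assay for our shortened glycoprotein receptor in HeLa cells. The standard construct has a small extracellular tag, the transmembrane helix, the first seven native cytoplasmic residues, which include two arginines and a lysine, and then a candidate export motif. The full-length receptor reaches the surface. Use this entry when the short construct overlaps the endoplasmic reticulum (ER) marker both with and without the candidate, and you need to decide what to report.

An ER pattern arises when a protein is made but fails to fold or to be collected for export. In truncations cut flush with a helix, it can reflect loss of the basic residues that seat the cytoplasmic end. Our construct retains those residues, so no junction repair is called for and the ordinary workup applies.

1. Measure surface signal over whole-cell signal after subtracting background, and average within each transfection. Include full-length and ER-resident references, because they set the scale.
2. Digest lysates with endoglycosidase H, using PNGase F as the fully deglycosylated control. Imaging can confuse ER with adjacent plasma membrane, whereas resistant glycans indicate arrival in the Golgi.
3. Check folding, for example with a conformation-sensitive antibody, because a misfolded receptor can be retained whatever motif it carries.
4. If the protein is folded but remains sensitive to endoglycosidase H, report that the motif is insufficient for export in this construct.
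5. Restore larger portions of the tail one at a time, since separate constructs can reveal which additional element is needed.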